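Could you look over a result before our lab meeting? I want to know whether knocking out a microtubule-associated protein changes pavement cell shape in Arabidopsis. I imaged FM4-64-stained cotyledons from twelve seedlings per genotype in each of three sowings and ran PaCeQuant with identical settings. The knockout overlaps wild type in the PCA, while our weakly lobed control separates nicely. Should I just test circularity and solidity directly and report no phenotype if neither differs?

Those tests would inherit any gaps in the segmentation. PaCeQuant may drop big, deeply lobed cells, making a mutant with extra lobing resemble wild type. Your control establishes sensitivity only to simpler shapes. Support for this explanation is narrow and largely visual, so check it in your images.

1. Inspect outline overlays and count skipped or fragmented cells by genotype.
2. Most importantly, select cells yourself. Hide the labels, rule a diagonal through each image and trace all whole, focused cells it touches in ImageJ, about 60 to 100 per genotype per sowing.
3. Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).
4. Look for large or low-circularity cells lacking from the automated distributions. Since lines preferentially hit large cells, also compare the traced cells PaCeQuant found with those it skipped.
5. Calculate knockout minus wild type by both routes, using seedlings as replicates. Prefer the traced values if the answers differ or detection varies with shape.

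Report unchanged lobing only if the traced confidence interval rules out an effect you would care about.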